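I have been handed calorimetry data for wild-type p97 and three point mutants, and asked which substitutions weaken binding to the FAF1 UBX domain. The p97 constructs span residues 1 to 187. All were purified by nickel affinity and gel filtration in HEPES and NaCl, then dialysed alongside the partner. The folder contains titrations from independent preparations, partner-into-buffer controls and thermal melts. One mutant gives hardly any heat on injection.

My first question is whether these preparations allow a fair comparison. With an AAA-ATPase, leaving nucleotide out of the purification can make one mutant seem unable to bind while hiding another's defect, and a few minutes with ATP may not reset either. If these constructs contained the ATPase domains, I would want every protein, including wild type, purified both without nucleotide and with 1 mM ADP throughout.

However, residues 1 to 187 make up only the N domain. Both nucleotide-binding domains are missing, so there is no site for ADP to occupy and no ATPase ring for it to affect. I can use the existing preparations and analyse the data normally.

1. I will confirm the concentrations using absorbance at 280 nm and each construct's extinction coefficient, since concentration errors distort the fit.
2. I will inspect the melts to see whether each protein is folded at the titration temperature.
3. I will integrate the injection peaks and subtract the dilution heats from the partner-into-buffer controls.
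4. I will fit a single-site model for the dissociation constant, enthalpy and stoichiometry, checking the residuals and whether stoichiometry is near one.
5. For each measurable mutant, I will calculate ΔΔG = RT ln(Kd of mutant / Kd of wild type), where R is the gas constant and T is absolute temperature. Positive values mean weaker binding. Independent preparations will supply the uncertainty.
6. I will repeat the nearly flat titration at another temperature, because binding with little enthalpy change can be invisible to calorimetry.

If that mutant is folded and still gives no signal, I will report no detectable binding of its N domain at the concentrations tested, and attribute the difference to the substitution.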